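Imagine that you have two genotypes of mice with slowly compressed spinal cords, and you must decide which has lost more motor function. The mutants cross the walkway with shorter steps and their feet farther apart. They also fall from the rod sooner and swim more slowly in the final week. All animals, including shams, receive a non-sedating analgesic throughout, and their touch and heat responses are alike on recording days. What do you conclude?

You conclude that the mutants have the greater motor deficit, provided the difference holds against each genotype's own shams.

Recall what would make us hesitate. A mutation can protect movement while making an animal more sensitive to pain. That mouse may walk gingerly, and a camera records its caution as weakness. You would expect it to withdraw more readily from a filament or from heat, yet outperform the comparison group in water, where its paws carry little load, and on the rotarod, which we save for last in case training acts as therapy.

Now look at the conditions of these recordings. The mice walked under analgesia, and their measured sensitivity was alike. There is no excess tenderness in the mutants to account for their steps. Both performance tests also point the same way as the footprints.

So we do the ordinary analysis. Take steady, uninterrupted crossings, calculate mean stride length and stance width for each animal, and test the interaction between genotype and surgery. Here you can use gait to describe how much motor function was lost.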